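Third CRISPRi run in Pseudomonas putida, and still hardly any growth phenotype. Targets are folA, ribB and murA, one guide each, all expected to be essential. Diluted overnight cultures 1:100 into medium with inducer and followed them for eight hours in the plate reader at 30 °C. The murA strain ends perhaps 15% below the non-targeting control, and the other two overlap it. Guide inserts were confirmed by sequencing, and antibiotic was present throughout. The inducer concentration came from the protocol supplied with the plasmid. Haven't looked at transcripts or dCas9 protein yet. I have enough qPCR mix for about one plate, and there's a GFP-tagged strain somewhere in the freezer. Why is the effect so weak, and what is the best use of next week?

My best bet is that the assay is too short. A 1:100 dilution allows under seven doublings, so existing enzyme, folate and flavins could carry the cells through. Weak dCas9 induction comes next, then poor guides.

- On Monday, I'll check that each guide has a PAM and binds the non-template strand near the gene's start, order two more per target plus a GFP guide, and revive the GFP strain.
- Next, I'll run two successive 1:100 passages with inducer and spot tenfold dilutions on plates containing zero, normal and fivefold inducer. A delayed defect would indicate carryover, and a dose response weak induction.
- If growth still looks normal, I'll spend the qPCR plate on dCas9 and target transcripts, with and without inducer, keeping GFP knockdown as the fallback system test.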